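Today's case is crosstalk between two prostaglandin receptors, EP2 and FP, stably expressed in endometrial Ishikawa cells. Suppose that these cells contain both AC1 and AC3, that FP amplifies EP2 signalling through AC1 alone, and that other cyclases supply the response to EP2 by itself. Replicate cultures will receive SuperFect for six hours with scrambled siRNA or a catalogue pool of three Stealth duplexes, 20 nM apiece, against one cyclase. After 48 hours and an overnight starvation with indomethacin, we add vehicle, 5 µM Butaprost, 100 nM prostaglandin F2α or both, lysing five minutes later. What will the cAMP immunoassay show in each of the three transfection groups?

An siRNA directs cleavage of transcripts that match it closely over roughly 19 bases. Could our pool silence both cyclases? That would require a nearly identical stretch at a target site, which is unlikely because AC1 and AC3 are quite divergent and catalogue duplexes are designed to avoid such matches. We can therefore expect selective knockdown.

With scrambled siRNA, vehicle and prostaglandin F2α give basal cAMP, Butaprost raises it, and the pair raises it further. AC3 knockdown gives essentially the same pattern. With AC1 knockdown, the basal and Butaprost values are preserved, but the combined response falls towards that of Butaprost alone, with any remaining amplification reflecting leftover AC1.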